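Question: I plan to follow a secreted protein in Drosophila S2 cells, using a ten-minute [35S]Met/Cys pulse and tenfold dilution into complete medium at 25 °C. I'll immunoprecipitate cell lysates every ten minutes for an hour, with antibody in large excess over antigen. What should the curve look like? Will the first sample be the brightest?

Best answer: Most people would worry about saturating the immunoprecipitation, but your antibody excess covers that. I'd look at the step you treat as an off switch. Weakening a process can leave enough of it to matter over time. The "light-insensitive" C450A version of the AsLOV2 sensor still switches bacterial regulators under prolonged blue light, probably by another photochemical route.

Your dilution weakens labeling but leaves translation running. If incorporation continues, the band could plateau or brighten before fading, and you would underestimate the secretion rate. Some procyclic trypanosome lines keep incorporating for up to 30 minutes, possibly using label already loaded on tRNA. I can't say whether S2 cells do.

To find out, run parallel chases with and without cycloheximide in the warm diluent, trying 10–100 µg/mL final. Recover protein from both cells and medium at 0, 5, 10, 20 and 30 minutes. A clean stop should give a constant sum. Unless dilution achieves that alone, include the lowest effective dose from time zero, and compare later decay rates in case the drug affects secretion.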